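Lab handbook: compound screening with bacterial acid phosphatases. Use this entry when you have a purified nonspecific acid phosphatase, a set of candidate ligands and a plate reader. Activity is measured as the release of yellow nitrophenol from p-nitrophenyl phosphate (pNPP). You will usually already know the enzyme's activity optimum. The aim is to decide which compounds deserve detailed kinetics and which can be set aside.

A ligand's effect on these enzymes can change in size, and even direction, with pH. Screening only at the acidic optimum can therefore lose real inhibitors.

1. Test every compound at 100 µM in both pH 5.6 acetate and pH 8 Tris, because stimulation in the first does not exclude inhibition in the second. Match salt, magnesium and detergent.
2. Begin with 15 nM enzyme and 1 mM pNPP, and verify linearity. Extend slow reactions, since a slow condition may be the informative one.
3. Quench 60 µL in 100 µL of 3 M NaOH before reading at 405 nm, so that colour yields match.
4. Calculate compound rate divided by vehicle rate, both blank-corrected, separately for each pH. Averaging could cancel opposite effects.
5. Advance reproducible inhibitors from either condition. Follow stimulation with dose series and a tag-free control, because it suggests an interaction.
6. Confirm with substrate and inhibitor titrations and a second buffer, to exclude Km shifts and buffer effects.

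Outright reversal is sparsely documented, so let your own paired results decide.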